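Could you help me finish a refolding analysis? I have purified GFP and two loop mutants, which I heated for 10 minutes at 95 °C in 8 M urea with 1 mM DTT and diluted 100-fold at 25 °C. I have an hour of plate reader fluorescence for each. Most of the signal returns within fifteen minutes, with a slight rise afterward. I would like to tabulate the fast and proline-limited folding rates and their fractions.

Curves like yours can come from two populations. Molecules with mature chromophores fluoresce as soon as they fold, whereas immature ones fold into a dark state and then wait for oxidation. The latter typically provide 10–20% of recovery. Mistaking their phase for the proline-limited one makes that rate about eightfold too low for GFP, and leaving it unfitted should also drag the slow folding rate down.

1. Measure maturation for all three proteins. Add 5 mM dithionite during denaturation, dilute into your usual aerated buffer without dithionite, and fit F = A[1 − exp(−kmat·t)].

2. Repeat your original runs too. Follow both experiments for about five maturation half-times, or roughly three hours at 0.02 min⁻¹. Read at least every 25 seconds initially, and correct for bleaching with undenatured wells.

3. Fit the unreduced traces to F = A1[1 − exp(−k1·t)] + A2[1 − exp(−k2·t)] + A3[1 − exp(−k3·t)], with k3 free. For GFP, expect rates near 1.5, 0.15 and 0.02 min⁻¹. Remove the third term if the data do not justify it.

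4. Compare each k3 with that protein's kmat, and assign the phase to maturation if they agree within uncertainty. If they disagree, look for aggregation or trapped intermediates. If kmat lies near k2, fix k3 at the measured kmat and flag the amplitudes as uncertain.

5. Where they match, tabulate k1 and k2 with the fractions A1/(A1 + A2) and A2/(A1 + A2). List A3/(A1 + A2 + A3) as maturation, draw it as a separate branch, and say whether your yield includes it, since it inflates that figure.

Matching rates are indirect evidence, though more persuasive if your mutants mature at different speeds. Removing oxygen should suppress the phase, and intact mass spectrometry may show immature species 2 or 20 Da heavier.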